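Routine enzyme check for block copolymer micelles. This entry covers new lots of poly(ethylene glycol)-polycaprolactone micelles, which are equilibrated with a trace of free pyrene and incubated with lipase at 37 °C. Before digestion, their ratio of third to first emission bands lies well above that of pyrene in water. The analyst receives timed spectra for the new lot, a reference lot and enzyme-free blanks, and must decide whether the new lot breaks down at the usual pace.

1. Expect the usual decrease. A rise on degradation is a concern when the label starts out water-like, as in pyrene end-labelled poly(ester amide) particles. These micelles start well above water, so that concern does not apply.
2. Plot I_III/I_I against time, because pyrene moving from the cores into water lowers it.
3. Check that the blanks stay steady, so that the decrease can be attributed to lipase.
4. Compare the lots by the time taken to fall halfway to the water value. A shorter time indicates faster loss of the cores.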